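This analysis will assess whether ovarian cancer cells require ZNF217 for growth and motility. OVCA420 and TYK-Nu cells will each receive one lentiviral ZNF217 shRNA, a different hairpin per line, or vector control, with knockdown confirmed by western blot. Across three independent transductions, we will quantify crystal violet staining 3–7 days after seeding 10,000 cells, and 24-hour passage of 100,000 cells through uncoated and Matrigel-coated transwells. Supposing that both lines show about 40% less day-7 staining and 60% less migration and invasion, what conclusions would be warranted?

I begin with the hairpin, which could silence other transcripts as well as ZNF217, something the western blot cannot exclude. However, two different sequences give the same phenotype in two lines. Off-target silencing would have to produce that agreement by coincidence, and general hairpin toxicity, which an empty vector would not control for, would have to impair movement far more than daily growth. Both are less likely than loss of the shared target, although rescue would settle it.

Next I follow the cells. Crystal violet counts the biomass left attached after washing, so a deficit could include slower division, death or detachment. In the transwells, could there simply be fewer cells available to cross? A 40% deficit over seven days amounts to roughly 7% per day, or about 16% if it all arose within three days. Neither approaches a 60% loss in 24 hours.

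Finally, cells counted beneath Matrigel must both penetrate the matrix and migrate through the pores. Since passage falls equally without the coating, the movement defect is enough to account for the invasion result.

I would conclude that ZNF217 very likely supports both net growth and motility in these two lines in culture, and that reduced growth does not explain the motility defect. Invasion is lower too, but there is no evidence of a separate defect in penetrating matrix. The results show partial dependence, without distinguishing slower proliferation from poorer survival.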